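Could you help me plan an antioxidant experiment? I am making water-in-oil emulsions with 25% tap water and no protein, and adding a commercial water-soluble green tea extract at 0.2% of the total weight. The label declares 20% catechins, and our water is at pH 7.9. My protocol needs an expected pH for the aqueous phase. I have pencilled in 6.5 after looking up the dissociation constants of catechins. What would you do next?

Base your figure on the whole extract by stirring 8 g into a litre of your tap water, as in your droplets, and reading the pH. Until then, pencil in about 4.3. Catechins keep best in acid, so suppliers have reason to acidify these powders, and a few percent of food acid can exhaust tap water's bicarbonate. A calculation from catechins alone can therefore land two or more units too high. Evidence across brands is thin, so ask your supplier about acidulants and check the water recovered from a finished emulsion.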